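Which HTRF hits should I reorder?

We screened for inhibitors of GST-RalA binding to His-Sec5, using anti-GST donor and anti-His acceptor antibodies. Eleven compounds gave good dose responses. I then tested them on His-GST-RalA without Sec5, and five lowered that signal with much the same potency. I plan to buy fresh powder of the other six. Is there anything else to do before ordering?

Best answer: Keep all eleven for now. Your control contains RalA, so a real RalA binder could lower both signals with similar potency. It might alter energy transfer between GST-dimerised molecules, although that mechanism is unproven.

Run dose responses on His-GST alone, matching the His-GST-RalA concentration, antibodies and buffer. Reject compounds that inhibit it near their primary potency. If any of the five leave it flat, measure their binding to GST-free RalA by thermophoresis or SPR, alongside the other survivors. Evidence for this pattern is thin, and aggregation could also produce it.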